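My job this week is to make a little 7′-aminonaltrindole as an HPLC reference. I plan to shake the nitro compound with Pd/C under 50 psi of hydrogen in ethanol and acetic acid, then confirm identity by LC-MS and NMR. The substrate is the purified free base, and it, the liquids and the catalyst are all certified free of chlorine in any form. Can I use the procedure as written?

I remember that hydrogenating this compound over Pd/C in HCl buffer gives some monochlorinated amine. The mechanism is unsettled, but any route needs a supply of chlorine. My mixture has none, since the substrate is a pure free base and neither the solvents nor the catalyst bring any in. That byproduct therefore cannot form, and I have no reason to change reductants or add a comparison run. I will hydrogenate as written, filter with the catalyst kept wet, and characterize the reference sample in the usual way.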